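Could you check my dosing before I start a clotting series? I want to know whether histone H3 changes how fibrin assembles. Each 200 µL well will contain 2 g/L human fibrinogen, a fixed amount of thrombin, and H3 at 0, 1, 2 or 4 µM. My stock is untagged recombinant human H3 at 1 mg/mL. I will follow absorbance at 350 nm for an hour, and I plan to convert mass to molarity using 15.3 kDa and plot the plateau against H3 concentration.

Your stock is recombinant H3, so its protein mass represents a single histone and your conversion is right. Assigning all the mass to H3 goes wrong with arginine-rich calf thymus fractions, which can consist mostly of H4 and H2 variants. That concern does not apply to your material, and you can proceed as planned.

Multiply each target concentration in µM by 15.3 to get mg/L. Your three doses are 15.3, 30.6 and 61.2 mg/L, which require 3.06, 6.12 and 12.24 µL of stock per well. Make every addition up to the same volume with the stock's buffer, including the zero dose, because salt and pH affect fibrin assembly.

Mix the H3 with the fibrinogen, take a baseline reading, and start clotting with thrombin. Run replicate wells and repeat the series on separate days. Plot the baseline-corrected plateau against µM H3, and report any dose response as an effect of recombinant H3 on clot turbidity. If you later want to claim that the fibers are thicker, measure them by electron microscopy.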